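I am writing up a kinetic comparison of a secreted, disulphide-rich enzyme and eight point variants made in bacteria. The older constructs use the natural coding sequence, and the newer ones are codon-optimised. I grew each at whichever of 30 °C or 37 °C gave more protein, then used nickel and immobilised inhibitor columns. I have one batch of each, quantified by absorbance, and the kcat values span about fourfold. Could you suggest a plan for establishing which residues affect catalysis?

Get every construct into the same coding background and express them all at the same temperature before interpreting any residue. Those two factors can move the apparent kcat of an unchanged protein severalfold, enough to cover your whole range. The inhibitor column is no guarantee, since a molecule may bind it yet catalyse poorly, and absorbance still counts that molecule.

1. Choose one parent gene and rebuild the mismatched variants so that they differ from it only at the mutated codons. The natural sequence is a sensible first choice.
2. Prepare the parent at both temperatures and adopt the one with higher specific activity. The more productive culture may well give the poorer enzyme.
3. Hold that temperature, the strain, the induction and the purification constant. Make up for low yields with larger volumes.
4. Prepare each protein several times from separate cultures. Their spread is your yardstick for a real difference, whereas a tight fit says nothing about batch quality.
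5. Where a titrant exists, use kcat = Vmax/[active sites] and report [active sites]/[total enzyme].
6. If high substrate slows the reaction, fit v = Vmax/(1 + Km/[S] + [S]/Ki). Lean on kcat/Km whenever Km approaches Ki or the top of your concentration range.
7. Remake each important variant alongside the parent under a second condition, and confirm that their ratio holds.

If you must write up now, call the constants apparent and say that mutation is confounded with expression conditions. Do not attempt a correction factor, because the direction of the shift can differ between variants.

This advice rests on limited evidence from one enzyme, and misfolding is an inferred explanation. Making your parent from both genes at both temperatures would show how sensitive your system is.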